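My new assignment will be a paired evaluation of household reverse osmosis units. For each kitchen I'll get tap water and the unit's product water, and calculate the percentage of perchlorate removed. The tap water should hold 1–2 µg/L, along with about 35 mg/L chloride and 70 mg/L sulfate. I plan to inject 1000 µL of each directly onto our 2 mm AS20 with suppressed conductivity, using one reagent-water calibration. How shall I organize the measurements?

A quick ratio of outlet to inlet could understate how well these units work. Untreated tap water near 1 µg/L can read 30–50% low at this volume because of its matrix. The product water will have much less salt, so I can't count on the errors cancelling within a pair.

The effect isn't consistent across labs, so I'll test both waters here. For each, I'll run triplicates with and without a 1.5 µg/L spike, beside a matching reagent-water standard. My recovery is the rise in area divided by the standard's area, times 100.

If both give 85–115%, the calibration stands. If either is low, I'll try 500 µL, then barium/silver/hydrogen cartridges if needed, with a treated blank and standard and a fresh spike test. The smaller injection only quantifies to about 1.5 µg/L, so I may need mass spectrometric detection for the lowest samples.

With recovery acceptable, I'll calculate removal as 100 × (1 − outlet/inlet). Where the outlet is below my reporting limit, I'll substitute that limit and report a minimum removal.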